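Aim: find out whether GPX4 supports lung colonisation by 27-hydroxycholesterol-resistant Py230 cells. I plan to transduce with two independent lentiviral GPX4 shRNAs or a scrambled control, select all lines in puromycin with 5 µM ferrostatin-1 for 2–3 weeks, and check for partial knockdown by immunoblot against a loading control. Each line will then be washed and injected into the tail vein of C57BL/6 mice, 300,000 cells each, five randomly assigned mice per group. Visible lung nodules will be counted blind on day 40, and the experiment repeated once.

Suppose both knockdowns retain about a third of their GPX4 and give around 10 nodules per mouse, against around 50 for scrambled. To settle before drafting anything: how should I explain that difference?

The detail that matters is the ferrostatin-1 during selection. Losing GPX4 lets lipid peroxides accumulate, so unprotected knockdown cultures could become sick or be taken over by cells that escape silencing. Ferrostatin-1 suppresses that damage, and the scrambled line receives it too.

Could the knockdowns still be too unhealthy or slow-growing at injection to make visible nodules? To explain a fivefold drop through poor viability, roughly four-fifths of the cells would have to be dead or failing, which would be obvious over 2–3 weeks of passaging. A growth defect of that consequence is also unlikely in cells that retain a third of their GPX4 and are protected until harvest. Agreement between two independent hairpins argues against off-target toxicity. Once the drug is washed away, any death or impaired outgrowth caused by low GPX4 is part of the colonisation effect being tested.

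The explanation to draft is that GPX4 supports lung colonisation by these resistant Py230 cells, with partial knockdown reducing visible nodules by about 80%. The likely mechanism is that cells with less GPX4 cannot cope with lipid peroxidation in the circulation and lung, and more of them die by ferroptosis. That mechanism should be worded as an inference, since nodule counts measure the combined outcome of survival, seeding and outgrowth. Report the counts per mouse for each hairpin and both experiments, alongside the immunoblot.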